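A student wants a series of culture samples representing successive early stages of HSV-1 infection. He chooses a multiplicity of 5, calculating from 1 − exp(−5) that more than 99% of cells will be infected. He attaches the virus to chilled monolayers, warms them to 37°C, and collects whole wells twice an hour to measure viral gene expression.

Does each well represent one stage? No. His formula predicts how many cells become infected, but their starting times still spread over hours.

Would a briefer entry window solve this? Probably not, since most of the spread persists even when nuclear entry is simultaneous.

What should he change? Above all, he should take the cold-bound cells quickly to 39°C and leave them there, alongside uninfected controls. A multiplicity around 20 also helps. Because support is largely limited to a heat-responsive reporter in Vero cells, he should confirm tighter native gene onset against 37°C.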